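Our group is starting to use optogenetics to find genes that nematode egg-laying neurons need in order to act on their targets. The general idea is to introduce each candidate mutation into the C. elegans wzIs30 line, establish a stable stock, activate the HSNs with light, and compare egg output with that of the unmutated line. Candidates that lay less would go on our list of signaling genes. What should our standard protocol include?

A low evoked egg count can reflect either faulty signaling or a neuron that developed badly. Homozygous wzIs30 itself causes faulty HSN development in some animals. Since mutations may increase that susceptibility, sharing the transgene with a control does not reliably cancel it, and your list could collect false hits.

Make heterozygotes the standard, as their HSNs are normally well formed and light responsive. Maintain each mutant and the wild type in two versions, one homozygous for wzIs30 and one without it, all carrying lite-1(ce314) and lin-15(n765ts). Before every experiment, mate transgenic males to their nontransgenic counterparts. Select fluorescent late L4 hermaphrodites, which cannot be self progeny.

Allow 24 hours on all-trans retinal, with parallel plates lacking it. Then measure egg number, latency and failure to respond over 60 seconds of blue light, using around 20 worms per group.

Require YFP inspection of HSN cell bodies, processes and vulval synapses for every genotype, because nobody can give you a measured damage rate to rely on. Flag candidates with abnormal anatomy as possibly developmental.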